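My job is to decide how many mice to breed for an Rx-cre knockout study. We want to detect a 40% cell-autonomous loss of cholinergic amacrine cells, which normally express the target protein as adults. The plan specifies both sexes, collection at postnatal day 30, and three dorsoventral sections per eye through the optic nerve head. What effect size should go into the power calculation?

Entering 40% assumes that the genetic tool works in every cell I sample. Tools often cover only part of a population, and the remainder makes the effect look weaker. I'm reminded of human neural grafts in mice, where some neurons silence their fluorescent label, so studying only glowing cells may undersell the graft.

My missed cells would stay in the count, gene intact. If half recombined, a 40% loss would appear as 20%, needing about four times as many mice at the same variance. I could end up with a false negative.

So I'll settle the sampling before the breeding. Rx-cre can be complete in nasal retina yet patchy where dorsoventral sections pass. That comes from a single colony, so I'll first stain our own oriented wholemounts for the protein. If they agree, we'll mark each eye, record its side and cut nasotemporally. I'll power for 40% using between-mouse variance in matched nasal fields, keep temporal counts separate, and co-stain remaining cholinergic cells to see which escaped deletion.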